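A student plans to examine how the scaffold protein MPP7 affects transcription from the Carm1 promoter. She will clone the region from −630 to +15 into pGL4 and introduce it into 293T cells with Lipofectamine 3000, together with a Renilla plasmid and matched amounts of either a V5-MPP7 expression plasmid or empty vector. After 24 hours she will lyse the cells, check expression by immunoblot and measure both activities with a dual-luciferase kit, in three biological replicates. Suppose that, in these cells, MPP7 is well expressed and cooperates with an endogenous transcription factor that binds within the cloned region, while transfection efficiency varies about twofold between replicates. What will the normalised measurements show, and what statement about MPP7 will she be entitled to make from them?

Firefly activity reports transcription from the cloned Carm1 fragment, while Renilla activity reports how much plasmid was delivered and how much material was recovered. Because the plasmids enter cells together, a twofold difference in transfection efficiency scales both signals and largely cancels in their ratio. Some variation in fold induction may remain because the dose of MPP7 also varies, but this should not reverse the effect.

One possible concern is that any overexpressed scaffold might raise the reporter. To account for the result, such a generic effect would have to favour the Carm1 fragment over the Renilla promoter, and by about as much as MPP7 does. General burdens on transcription or translation tend to affect both reporters, and here MPP7 is taken to cooperate with a factor that binds the fragment. A generic effect is therefore an unlikely explanation. A related scaffold might share the activity, but that would matter only for a claim that MPP7 is unique.

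MPP7 could also alter the Renilla promoter itself. It would need to stimulate it about as strongly as the Carm1 fragment to hide the response, and nothing given suggests this. A consistent shift in raw Renilla readings between paired wells would reveal such an effect.

The firefly-to-Renilla ratio should therefore be higher with V5-MPP7 than with empty vector in each replicate, and considerably more consistent than the raw readings. With the paired empty-vector value set to one, MPP7 will give a value above one, although its size cannot be predicted. The student may state that MPP7 overexpression increases the activity of the −630 to +15 Carm1 promoter reporter in 293T cells. These measurements alone do not identify the partner factor, show that MPP7 contacts the promoter, or establish that it is required for expression of the endogenous gene.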